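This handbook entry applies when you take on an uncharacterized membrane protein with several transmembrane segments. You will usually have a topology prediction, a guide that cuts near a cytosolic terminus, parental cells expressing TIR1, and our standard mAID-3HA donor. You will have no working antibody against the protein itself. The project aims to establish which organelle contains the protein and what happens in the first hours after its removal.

1. Make an additional knock-in carrying only 3HA, and assign location from it. The degron can strand most of a multipass protein early in the secretory pathway without slowing growth.
2. Keep the guide, homology arms, linker, untranslated region and parent identical, so that differences point to the degron.
3. Co-stain both untreated lines for endoplasmic reticulum, Golgi and candidate destinations across the cell cycle, because residence may be brief.
4. Divide background-subtracted signal in each marker mask by the cell's total. Differences between lines should exceed those between clones before you believe them.
5. Blot the lines together, since changed band proportions suggest altered processing.
6. If they disagree, provisionally trust 3HA and test another tag position. This precaution rests on one protein, and small tags can also interfere.
7. Deplete with the degron line if it is normal untreated, degrades efficiently and is rescued by a degron-free copy. Confirm by independent knockdown to exclude tag artifacts.
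8. Include untreated degron cells and auxin-treated parents, because tag and auxin can each have effects.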